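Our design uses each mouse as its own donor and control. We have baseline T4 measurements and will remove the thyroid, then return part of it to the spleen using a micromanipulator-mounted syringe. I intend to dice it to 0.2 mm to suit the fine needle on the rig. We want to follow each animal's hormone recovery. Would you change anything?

Yes, fit a 20G needle and leave the tissue in 0.7 mm pieces, which are pliable enough to pass its somewhat narrower channel. Dicing to 0.2 mm risks losing each animal's only graft, probably because so few follicles escape injury. Oxygen shortage inside bigger pieces is the lesser hazard, as their circulation is back in about two days. Should bleeding occur, step down to 0.5 mm with 23G. Other groups have had varied results, so test this on your rig and look for intact follicles at week four.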